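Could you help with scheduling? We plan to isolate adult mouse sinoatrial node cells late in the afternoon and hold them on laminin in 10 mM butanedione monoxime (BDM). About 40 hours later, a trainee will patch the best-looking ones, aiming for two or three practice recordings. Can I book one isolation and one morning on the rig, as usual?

Picking the best cells at the end of a culture always makes me ask what they are meant to represent. If a sample narrows to the healthiest members over time, it can hide a decline in the rest. In BDM, node cells can shorten and round up by 40 hours as they do without any drug, leaving just a few that look fresh. That is why population work calls for 20 µM (S)-nitro-blebbistatin, which keeps length and spindle fraction. Results vary between labs, so you would check random fields before making such a claim.

Your trainee, however, needs only two or three cells and will infer nothing about the others. A few good cells for patching is just what BDM can supply. Book the morning, keep your medium, wash out the drug before recording, and choose the nicest spindles.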